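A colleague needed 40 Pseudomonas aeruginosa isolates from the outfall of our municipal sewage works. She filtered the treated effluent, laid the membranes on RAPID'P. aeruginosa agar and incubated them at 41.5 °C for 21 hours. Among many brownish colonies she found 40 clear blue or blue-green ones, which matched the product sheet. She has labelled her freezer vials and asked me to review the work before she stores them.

Most of her picks are probably other organisms, because true P. aeruginosa from effluent is usually brown-tinged on this agar. She should pick about 60 colonies, taking brown and mixed shades along with blue and green. Growth on a membrane does not prove growth on the medium, so she should restreak each directly on the same agar, incubate identically and keep those regrowing in any of these colours. Roughly a quarter will fail, while almost all true P. aeruginosa will survive this cheap check. She should identify the survivors by MALDI-TOF before storage.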